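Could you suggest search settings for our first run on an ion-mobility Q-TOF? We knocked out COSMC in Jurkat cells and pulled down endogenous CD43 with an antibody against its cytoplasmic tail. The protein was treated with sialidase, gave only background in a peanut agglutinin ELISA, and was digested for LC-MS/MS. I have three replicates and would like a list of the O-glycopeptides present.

A search for Tn alone would omit any peptides carrying core 1. COSMC is only the chaperone, so the synthase remains and may make a little Gal-GalNAc that MS detects despite a blank ELISA. Set both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable on serine and threonine, allowing mixtures within a peptide. Laboratories differ on whether this residue appears, so check your hits for a 162.0528 Da shift from the all-Tn form and an m/z 366.140 fragment. If you need cells without core 1, knock out C1GALT1 and verify the product.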